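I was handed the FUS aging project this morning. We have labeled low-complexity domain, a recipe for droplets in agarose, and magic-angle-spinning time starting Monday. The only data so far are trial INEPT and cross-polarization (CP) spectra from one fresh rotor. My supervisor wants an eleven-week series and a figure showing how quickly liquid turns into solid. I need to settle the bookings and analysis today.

A single conversion curve, with INEPT falling as CP climbs, could put even the direction wrong. Droplets can form a solid shell around a liquid center. INEPT may dip by about a tenth, then grow and sharpen for weeks, probably because the protein still in the liquid tumbles faster. I need two independent curves, with no forced decay.

Solid can appear within hours, so I'll take both spectra straight after packing and repeat them through Wednesday. I can't call the first point solid-free. I'll fit the early slopes separately and won't expect them to cancel, since solid might come from protein whose intermediate motion hides it from both experiments.

I'll keep the weekly bookings even once CP is flat, because INEPT may still be climbing. Differences of around 10% between sessions could just be measurement variation.

What would a rise mean? Area is roughly proportional to N × exp(−tH/T2H − tC/T2C). N is the mobile population, tH and tC are my total proton and carbon transfer delays, and the T2 values are the corresponding transverse relaxation times. Longer T2 can outweigh smaller N. So I must measure both relaxation times from the start and divide each area by that exponential before claiming anything about amounts. I'll also log linewidths and watch for emerging J multiplets.

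Proteolysis or dissolving droplets could sharpen lines too. I'll age spare samples alongside, run their supernatants on gels for fragments or a growing intact band, and confirm droplets by microscopy through week eleven.

If we switch to bulk condensate, I should expect slower CP growth, hardly any dip, and a weaker rise.

The evidence for this pattern is thin, and other groups' results are mixed, so my own series must establish whether and when it occurs. Solidification throughout, or RNA that suppresses aging, could prevent it. Water entering and thinning the interior remains only a proposed mechanism.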